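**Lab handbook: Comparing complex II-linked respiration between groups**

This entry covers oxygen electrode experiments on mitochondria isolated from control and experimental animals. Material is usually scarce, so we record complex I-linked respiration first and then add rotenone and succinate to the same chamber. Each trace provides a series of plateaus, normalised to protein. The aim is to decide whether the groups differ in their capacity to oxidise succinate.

Start these runs with glutamate and malate, and keep α-ketoglutarate out of the chamber. Rotenone alone does not protect the succinate rate from earlier additions.

1. **Add 10 mM glutamate and 2 mM malate.** This choice matters most. Aspartate aminotransferase uses glutamate to remove oxaloacetate, an inhibitor of complex II, whereas α-ketoglutarate pushes the reaction the other way. Brain mitochondria started on α-ketoglutarate may reach only about three fifths of their rate with glutamate, or less, and unequal groups can then look equal.
2. **Add 2 mM ADP and 10 mM pyruvate.** Record the complex I-linked rate, which helps you judge whether a deficit is specific.
3. **Add about 1.5 µM rotenone, followed by 10 mM succinate.** This plateau is your main result. Titrate the doses, because requirements vary between preparations.
4. **Add atractyloside.** This gives the non-phosphorylating rate. Examine both absolute rates as well as their ratio, which can miss a parallel fall.
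5. **Give α-ketoglutarate its own runs.** Using both backgrounds on each preparation, calculate 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate), and check whether the group difference changes. Evidence for this suppression is narrow, the mechanism is inferred, and tissues other than mouse brain may behave differently. Never apply a fixed correction, as groups may be suppressed unequally.
6. **Repeat with glutamate present and succinate added before rotenone.** Agreement shows that the finding survives a change of protocol.
7. **Check specificity.** A deficit confined to succinate oxidation should leave complex I-linked and complex IV rates intact and increase the ratio of complex I-linked to complex II-linked respiration. Assay succinate dehydrogenase directly before attributing the deficit to it.
8. **Label older data by their substrates.** If only α-ketoglutarate runs exist, report "succinate-supported respiration in the presence of α-ketoglutarate, malate and rotenone", and say that inhibition may have masked a difference. A claim of similar capacity needs glutamate runs.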